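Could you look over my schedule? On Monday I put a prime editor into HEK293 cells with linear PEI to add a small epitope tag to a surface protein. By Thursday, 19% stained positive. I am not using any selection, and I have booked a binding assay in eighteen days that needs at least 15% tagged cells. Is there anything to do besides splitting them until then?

Yes, prepare to miss 15%. Tagged cells will probably lose ground after Thursday, most likely from PEI toxicity, and one missed doubling leaves roughly 10%. The size is uncertain, so stain every three days.

Sort some now. Once they recover, track equal numbers of tagged and untagged cells together for twelve days. If that balance holds, suspect delivery rather than your tag.

Meanwhile, repeat with a gentler reagent. Your fallback is integrating a drug-selectable editor under CAG, avoiding CMV. If tagging stays scarce after a week's selection, measure editor expression before touching the guide.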